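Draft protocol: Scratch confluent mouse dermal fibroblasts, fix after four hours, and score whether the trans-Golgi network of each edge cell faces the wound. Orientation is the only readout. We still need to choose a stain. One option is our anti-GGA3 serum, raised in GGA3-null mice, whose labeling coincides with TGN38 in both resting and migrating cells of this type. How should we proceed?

Comments: This serum is aimed at one of several related proteins, and where its target is sparse, a more abundant relative can provide the signal, even with a knockout host. In these fibroblasts, much of the labeling could be GGA1. That would matter if you were attributing it to a protein. You need only the organelle's position, however, and the serum marks that faithfully. Either GGA gives the same angle, so use it as an ordinary compartment stain.

1. Stain with the serum and a nuclear dye.
2. From each nucleus, draw a 120° sector facing the wound.
3. On coded images, count cells with most of the labeled compartment inside that sector.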